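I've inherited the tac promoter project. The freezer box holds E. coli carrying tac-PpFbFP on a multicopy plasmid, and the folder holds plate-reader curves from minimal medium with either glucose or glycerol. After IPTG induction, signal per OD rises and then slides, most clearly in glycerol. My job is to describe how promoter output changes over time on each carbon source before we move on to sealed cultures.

First I need to know whether the slide belongs to tac or to its reporter. Heavily expressed PpFbFP, like EcFbFP, can give this picture in minimal medium with a steady promoter, and glycerol makes it worse. Some protein gets degraded. New protein may also stay dark for lack of flavin mononucleotide, though that is unproven.

The cloning matters most. I'll make an iLOV version as my working reporter and a YFP version as its benchmark, keeping promoter, vector and host fixed. A degradation tag wouldn't rescue the old construct.

I'll run all three on both carbon sources at 0.01, 0.1, 1 and 10 mM IPTG, with good aeration because YFP needs oxygen. The flavin reporters get read at 450 nm excitation and 495 nm emission. From each fluorescence/OD value I'll subtract that of nonexpressing cells to get c. With iLOV only about an eighth as bright as EGFP, that background counts.

For each well, I'll find the straight stretch of ln(OD) against time and fit the growth rate μ. Slower growth than the YFP strain would flag burden, although normal growth wouldn't clear a reporter.

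Over that stretch I'll fit s, the slope of ln(c). Net fluorescence production per biomass is c(μ + s). If s is about zero, I have steady state. Around −μ, there is no net production, and anything steeper requires loss beyond dilution.

I'll credit a trend to tac only if YFP shares it. Otherwise I'll run Westerns on equal biomass from three exponential-phase times. Fading bands would suggest degradation or reduced synthesis, while steady bands with fading fluorescence would suggest incomplete flavin loading. Either way, I'll continue with a reporter and conditions that match the benchmark.

The evidence for iLOV is narrow, so in the sealed cultures I'll check its readings against mRNA.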